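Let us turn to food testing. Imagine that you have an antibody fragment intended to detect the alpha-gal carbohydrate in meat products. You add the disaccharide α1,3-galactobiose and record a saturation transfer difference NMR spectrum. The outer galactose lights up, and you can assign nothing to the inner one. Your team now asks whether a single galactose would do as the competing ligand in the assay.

These peaks arise when saturation passes from the protein to nearby carbon-bound protons on the sugar. Hydroxyls have exchanged with heavy water, so their contacts go unreported. Your inner galactose could be dark, even at the linkage proton, and still be indispensable.

So make up three matching tubes: your disaccharide, its α1,4 isomer and methyl α-galactoside. Do they all light up? Then one galactose is enough to bind. Does only the original? Then the inner sugar and its attachment probably count, and you should confirm that by competition before simplifying your assay.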